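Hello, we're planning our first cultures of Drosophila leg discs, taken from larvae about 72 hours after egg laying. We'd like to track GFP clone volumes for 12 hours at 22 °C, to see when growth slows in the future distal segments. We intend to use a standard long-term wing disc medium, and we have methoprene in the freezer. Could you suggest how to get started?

Test your medium before interpreting any slowdown as developmental. Young wing discs seem, from bench experience, to fare better with adenosine deaminase, while gaining nothing noticeable from methoprene. Leg discs need their own check.

Leave the methoprene in the freezer for now. On two days, divide sibling discs between 8.3 ng/ml adenosine deaminase and vehicle, using a single medium batch, and compare clone growth at 8–12 hours. If both groups stall, review enzyme activity and dose, handling, light and base medium. If the enzyme wins, use it for your movies.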